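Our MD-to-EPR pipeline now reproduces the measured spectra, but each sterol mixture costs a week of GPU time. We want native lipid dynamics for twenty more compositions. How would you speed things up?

I would drop the spin label and the spectrum calculation for most of the twenty compositions. You want native lipid dynamics, and the EPR agreement supports the model, though it only validates the probe's motion. Converging a spectrum from a few probes is probably your main cost, whereas in an unlabelled bilayer every lipid contributes statistics.

1. Keep the same force field and simulate about 128 to 200 lipids per composition. Start with three independent runs of 200 to 500 ns after equilibration, extending only where block averages or replicates disagree.
2. Calculate chain order parameters, reorientational correlation functions and sterol tilt directly. First try this on the unlabelled lipids in your existing trajectories, truncating them to see how much sampling you really need.
3. Fit order and correlation time separately for each composition, rather than scaling probe times or inferring times from order. In fluid DPPC, cholesterol can order the upper chain with little change in its correlation time, even as a label there slows. This may not hold for your mixtures, so check in your existing runs, comparing the normals to the H-C-H and nitroxide C-N-C planes.
4. Run six to eight compositions spanning the range, then prioritise the rest where properties change sharply. Interpolation is reasonable within one phase, but not across phase boundaries or between different sterols.
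5. Use hydrogen mass repartitioning with a 4 fs step for nearly twice the throughput. Check it against one existing run, because it can alter dynamics somewhat. Keep the force field's recommended cutoffs, and avoid strong Langevin friction, which distorts correlation times.
6. Benchmark several simultaneous runs per GPU, since small bilayers often leave a modern card underused. Building each system from an equilibrated neighbouring composition can also shorten equilibration.
7. Reserve the full EPR pipeline for two or three checks, such as the highest sterol content or a new sterol. Deuterium NMR order parameters, where available, test the native lipids more directly, and NMR relaxation tests their correlation times.

If you need lateral diffusion, allow longer runs and account for the substantial box-size effect. If domains are the question, use a larger Martini model to explore mixing, then backmap selected cases, since coarse-grained timescales will not give you quantitative chain dynamics.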